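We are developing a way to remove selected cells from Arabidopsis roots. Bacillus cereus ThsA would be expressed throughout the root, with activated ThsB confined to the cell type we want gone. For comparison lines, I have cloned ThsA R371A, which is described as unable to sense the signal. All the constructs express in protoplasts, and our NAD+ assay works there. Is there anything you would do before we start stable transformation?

Find out what R371A does by itself in Arabidopsis. In Nicotiana benthamiana leaves it can be lethal without ThsB, possibly because the altered SLOG domain no longer keeps the enzyme shut down. Whether roots behave likewise is unknown, but your comparison lines could die, leaving only weak expressers.

1. Transfect protoplasts separately with R371A, wild-type ThsA, inactive N112A, empty vector and a constitutive NADase. Measure NAD+ before cells die, then follow viability.
2. Compare at matched protein abundance. Depletion beyond that of unstimulated wild type marks a gain of function, which adding N112A should erase.
3. Repeat with active ThsB, at a dose that does nothing alone, and with its catalytic-glutamate mutant. Accept R371A as signal-blind only if its basal activity is not raised and active ThsB adds nothing. Lower expression if NAD+ has bottomed out.
4. Confirm the result in roots with inducible constructs, watching for basal depletion by wild type too.

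Meanwhile, build your comparison lines from N112A with active ThsB and from wild-type ThsA with dead ThsB.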